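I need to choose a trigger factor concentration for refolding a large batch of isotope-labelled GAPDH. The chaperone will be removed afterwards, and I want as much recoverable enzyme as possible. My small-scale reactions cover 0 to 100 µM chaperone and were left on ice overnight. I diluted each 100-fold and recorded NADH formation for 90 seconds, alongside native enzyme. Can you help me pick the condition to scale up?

Ranking those short traces could lead you to use too little chaperone. GAPDH subunits can become nearly native while bound to trigger factor. After dilution, rebinding slows their assembly for ten minutes or more, penalising the reactions with the most chaperone.

1. Repeat the assays with identical enzyme amounts and dilutions, and ample substrate. Begin with 100 µM, reading at once and every 15 seconds until the slope has clearly stopped rising. Allow 30–60 minutes as a first guess.
2. Use rolling slopes to locate the steepest sustained straight stretch of each trace, including the native control.
3. Subtract the blank slope from each fitted slope, divide sample by native, and multiply by 100.
4. Extend any run that is still accelerating. Treat runs limited by substrate loss or product buildup as lower bounds.
5. Choose the lowest concentration whose yield matches the best within replicate error.

Delayed assembly may not explain every decline at large excess, so the highest concentration need not win. These yields include subunits that have yet to assemble, so confirm recovery after chaperone removal on a small portion before committing the batch.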